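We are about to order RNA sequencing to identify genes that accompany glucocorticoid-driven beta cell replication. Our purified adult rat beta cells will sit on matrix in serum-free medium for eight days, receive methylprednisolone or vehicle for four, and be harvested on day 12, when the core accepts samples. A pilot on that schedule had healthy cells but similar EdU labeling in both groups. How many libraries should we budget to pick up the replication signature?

Change the schedule before buying libraries, because your samples may contain no replication response to sequence. These cells can become unresponsive to the steroid's proliferative effect by day 6 while looking healthy, so your day 8 pilot is inconclusive and extra replicates won't rescue it. Keep the day 12 harvest, but give 0.1–1 µM methylprednisolone from day 1, or day 3 at the latest, replacing it every three days. Cells will still be entering the cycle at harvest. Confirm increased EdU labeling over vehicle on days 9–12, then size the sequencing using samples treated that way.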